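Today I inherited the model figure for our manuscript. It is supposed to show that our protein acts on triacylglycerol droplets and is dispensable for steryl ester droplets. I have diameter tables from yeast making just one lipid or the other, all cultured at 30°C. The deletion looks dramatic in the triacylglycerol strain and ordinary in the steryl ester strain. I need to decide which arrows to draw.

Seipin would give this same pattern, yet it matters for both lipids. Steryl-ester-only cells at 30°C carry too few droplets, all small, to display much damage. Before drawing anything, I'll repeat that half at 37°C for 24 hours to build up ester and droplet numbers, adding a matched seipin deletion. If cultures stay healthy, parental counts rise and the seipin control turns clearly abnormal, I can interpret our mutant's size distribution. A defect would sink the specificity claim. Normal droplets would support it tentatively, as our protein needn't behave like seipin.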